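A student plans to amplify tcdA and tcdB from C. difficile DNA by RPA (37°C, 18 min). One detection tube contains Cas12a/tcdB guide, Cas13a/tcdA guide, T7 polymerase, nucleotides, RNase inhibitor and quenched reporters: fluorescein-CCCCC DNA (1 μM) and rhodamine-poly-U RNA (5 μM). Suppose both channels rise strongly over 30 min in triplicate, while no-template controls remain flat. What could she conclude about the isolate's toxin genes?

What makes each channel light up is simply the cutting of a reporter, so I need to ask who could do the cutting. Cas12a, activated by the tcdB amplicon, cuts the poly-C DNA. Cas13a, activated by tcdA RNA, cuts the poly-U. That second route needs a T7 promoter on a tcdA primer, which I take to be part of the design.

If tcdA were absent, could tcdB alone light both channels? Activated Cas12a can cut RNA to some extent, and the RNA reporter is in fivefold excess. But it strongly prefers single-stranded DNA, so I would expect at most a slow rhodamine drift, not a strong rise within 30 minutes. In the other direction, Cas13a does not appreciably cut DNA. Fluorescein leakage into the rhodamine channel should also be small with suitable filters. A tcdB-only template would show the size of both effects.

Could the DNA preparation bring its own nucleases? The no-template controls would miss those, and RNase A left from extraction would cut poly-U. However, only a little purified DNA passes through RPA into the detection tube, an inhibitor is present, and lighting both channels would need substantial DNase activity too. That seems unlikely. The flat controls also argue against contaminated reagents and primer artefacts.

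My remaining concern is that a short amplicon does not establish a whole gene. Some toxin A-negative, toxin B-positive strains retain much of tcdA and would score positive if the target lies in the retained part. This limits claims about toxin production, but the sequence detection would still be correct.

So she can reasonably conclude that the isolate carries both the tcdA and tcdB target sequences, consistent with a toxigenic strain. Showing that the genes are intact or that toxin is made would take sequencing or a toxin assay, respectively.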